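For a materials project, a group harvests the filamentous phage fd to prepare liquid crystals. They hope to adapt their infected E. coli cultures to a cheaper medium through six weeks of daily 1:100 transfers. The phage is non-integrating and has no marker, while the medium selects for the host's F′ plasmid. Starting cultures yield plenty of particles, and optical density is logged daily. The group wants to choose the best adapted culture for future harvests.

Growth readings cannot establish infection, because a population can keep growing quickly after its phage has gone.

**1. Why might these cultures stop yielding fd?**

Established filamentous infections tend to hold fewer genomes per cell, and phage-free daughters appear. This probably explains why the closely related M13 can disappear from most lines under plain dilution. Selecting for F′ does not select for the phage.

**2. How should the transfers change?**

About 1% of each inoculum should be uninfected ancestor, providing hosts for new infections. Grow it overnight from frozen stock, dilute it 1:100, and add 2 µl to 196 µl of medium with 2 µl of passaged culture. Adjust for unequal densities and treat controls alike. The best fraction is unknown, so pilot several, including zero, and keep the lowest that works.

**3. What must be checked before choosing a culture?**

Every five transfers and at the finish, spot 2 µl of each filtrate, controls included, on susceptible ancestor in 0.7% agar. Check negatives by PCR for lingering genomes, and compare yields among confirmed producers.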